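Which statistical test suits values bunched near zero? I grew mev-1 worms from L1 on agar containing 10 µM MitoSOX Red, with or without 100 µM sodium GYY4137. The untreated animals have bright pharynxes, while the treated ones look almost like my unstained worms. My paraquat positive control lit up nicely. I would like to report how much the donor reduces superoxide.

The usual approach is to feed drug and dye together and read dimness as less superoxide, but that assumes both groups received equal amounts of working probe. GYY4137 can quench MitoSOX on the agar, which would produce just these images. Your paraquat and unstained controls cannot catch this, because neither combines donor with dye. No statistical test will repair it.

The evidence for this interaction is thin and its chemistry is unsettled, so look for it yourself. Make four kinds of seeded, worm-free plates: vehicle, donor, vehicle with dye, and donor with dye. Copy your original mixing order and incubation time, and compare color and fluorescence. Since unoxidized MitoSOX is faint, repeat the set in buffer with xanthine and xanthine oxidase to supply superoxide.

Retained signal is (donor with dye − donor alone) / (vehicle with dye − vehicle alone). If it falls short of one by more than replicates vary, shared plates are unreliable.

Redo the experiment with staining as a separate stage, piloting it first because it has not been validated.

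1. Grow synchronized L1s to young adults at 20°C on donor or vehicle, leaving out the dye.
2. Make identical donor-free staining plates with 10 µM MitoSOX, counting the whole agar volume.
3. Wash the worms three times in M9.
4. Stain in the dark for the shortest time that puts vehicle animals clearly above autofluorescence, as the drug's effect may fade.
5. Allow an hour on seeded plates with neither reagent to empty the gut of dye.
6. Keep microscope settings constant and measure the terminal pharyngeal bulb in raw images.

Include controls exposed to donor briefly just before the washes. They should match vehicle worms, though this cannot rule out interference from absorbed donor. Measure membrane potential too, since depolarized mitochondria take up less probe, and back any remaining decrease with an independent redox readout.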